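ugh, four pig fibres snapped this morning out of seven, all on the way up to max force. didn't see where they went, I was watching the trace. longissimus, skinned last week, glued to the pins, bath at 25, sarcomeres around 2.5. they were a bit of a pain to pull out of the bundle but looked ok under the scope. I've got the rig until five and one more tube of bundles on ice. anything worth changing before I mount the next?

Do the first activation at 15°C, then relax and retry 25. Pig longissimus is mostly fast fibres, but warmth may just be exposing damage or poor attachment. If you stay at 15, force will be lower, so analyse these separately.

1. Open the other tube, since difficult dissection suggests hidden damage. Peel edge fibres in fresh, cold relaxing solution and trim off whatever you gripped.
2. Check the pins for remnants. Bare pins mean slippage, so clean them and let the glue set longer. Short stubs suggest tearing at the glue, so check alignment and keep glue off the free segment. Long tails suggest weak tissue.
3. Keep sarcomeres at 2.5, give two minutes in low-EGTA preactivating solution, and film the next contraction.

If ends keep tearing, fix them with glutaraldehyde and clip onto the fixed parts. This seems to help human fast fibres tolerate warmth, so try it on a few of yours. If two more break centrally, suspect the batch and spend the afternoon arranging fresh muscle, sampled before rigor.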